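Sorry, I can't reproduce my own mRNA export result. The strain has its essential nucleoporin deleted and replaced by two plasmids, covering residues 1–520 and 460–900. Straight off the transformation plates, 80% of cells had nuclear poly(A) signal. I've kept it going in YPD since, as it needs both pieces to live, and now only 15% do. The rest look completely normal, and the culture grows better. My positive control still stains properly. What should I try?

Most likely your plasmids have recombined through their shared 180 bp or so (residues 460–520), rebuilding the full-length nucleoporin. YPD selects only for a working protein, so one rebuilt gene is enough. Those cells export normally and outgrow the rest, so your original result may well be right.

- Compare early and current cells by western, or by PCR with primers on either side of the overlap. Include mixed plasmids as a control, since PCR itself can join the fragments.
- Remake the strain, freeze several transformants immediately, and assay after minimal growth. Use double dropout for every plate and culture, since even one night in YPD can let full-length protein appear. Selection probably removes recombinants that lose a marker, but some could keep both, so blot each batch.
- For a lasting fix, recode the overlap in one plasmid with synonymous codons, and use different promoters and terminators.

If there is no full-length product, suspect a suppressor or increased plasmid copy number, and work from fresh transformants.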